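Can preparing a sample erase what you hoped to find? A protein assembly treated with a chemical cross-linker may be intact in its tube yet separate into halves on a gel, possibly because the chemical weakens a joint that electrophoresis then breaks. Good material gets thrown away.

Likewise, two proteins joined by opposite charges can part company on a sizing column, where salt muffles their attraction as they are diluted. They appear not to bind at all. In each case, handling destroys something delicate, and the result passes for its natural state.

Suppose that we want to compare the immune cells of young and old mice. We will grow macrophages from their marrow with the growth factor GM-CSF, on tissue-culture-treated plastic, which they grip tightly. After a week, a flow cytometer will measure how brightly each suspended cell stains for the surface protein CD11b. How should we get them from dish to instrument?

Breaking the cells' grip is another separation that precedes measurement, and anything that attacks attachments may attack exposed neighbours. A detaching enzyme would be our gel or column, and CD11b our delicate item. Lost signal would look like scarce protein, possibly distorting the age comparison. Unlike the column's buffer, though, an enzyme is restrained through time and temperature.

Even Accutase, an enzyme mixture considered gentle, dims CD11b on these cells when the treatment includes ten minutes at 37°C, probably by cutting it. Use ten minutes entirely at room temperature, collect the loose cells in cold medium containing serum, and gently scrape up the rest. For both ages, check that brightness matches that of cells scraped without enzyme after 15 minutes in EDTA on ice.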